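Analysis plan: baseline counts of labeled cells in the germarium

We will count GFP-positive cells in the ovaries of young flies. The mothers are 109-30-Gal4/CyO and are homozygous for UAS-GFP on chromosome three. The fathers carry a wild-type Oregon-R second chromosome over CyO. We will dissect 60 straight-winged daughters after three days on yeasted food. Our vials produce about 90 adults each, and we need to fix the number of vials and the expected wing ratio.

We expect one third of adults to have straight wings. That expectation fails when a driver disrupts an essential gene and the opposite chromosome is also defective in it. For example, 109-30-Gal4 sits in *sickie* (*sick*) and gives essentially no adults over the lethal allele sick^NP0608. In our cross, straight-winged offspring receive a wild-type second chromosome with a working copy of *sick*, so the ordinary calculation applies.

The four zygote classes are equally frequent. CyO/CyO dies, leaving two curly classes and the straight-winged class, 109-30-Gal4/+. For N = 60 females, A = 90 adults per vial and a fraction f = 1/3, the average requirement is 2N/(Af) = 4 vials. We will set up six to cover chance variation and dissection losses.

We will sort adults by sex and wing shape daily and take females from every vial. Cell counts will be averaged within each female and reported as a mean across females with a 95% confidence interval. The results will be labeled as the baseline for driver heterozygotes.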